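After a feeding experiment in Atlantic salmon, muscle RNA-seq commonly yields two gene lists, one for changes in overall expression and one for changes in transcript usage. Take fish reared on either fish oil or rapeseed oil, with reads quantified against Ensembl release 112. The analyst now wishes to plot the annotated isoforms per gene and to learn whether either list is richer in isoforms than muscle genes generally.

In this annotation, one isoform is the commonest count and no gene has been found with more than ten. A technical cap is suspected, though unproven. Ten should therefore be read as "ten or more", and ordinary means may understate isoform-rich lists most.

Verify the endpoint by tabulating the unfiltered annotation. Draw the histogram from one to "10+", and state the percentage of each list in the final bin. Calculate means from genes with one to nine transcripts, applying that rule to the backgrounds too. Such means speak only for those genes. They are lower than before and have not been shown to be less biased. The dietary expression analyses retain the ten-transcript genes.

Match each list to genes that passed its own filters. Usage testing demands at least two isoforms, which by itself raises that list's average.

Assess differences by a permutation Wilcoxon test stratified by expression, both excluding the tens and including them as a tied top category. A conclusion that changes must be reported as resting on uncertain counts. None of these figures measures actual isoform production.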